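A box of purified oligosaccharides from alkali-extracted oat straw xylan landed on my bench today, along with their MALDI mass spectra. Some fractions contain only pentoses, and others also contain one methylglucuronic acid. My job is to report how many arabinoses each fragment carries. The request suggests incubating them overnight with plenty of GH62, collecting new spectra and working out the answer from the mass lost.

These counts arise by subtraction. Arabinose and xylose residues both weigh 132 Da, so I recognise an arabinose only when an enzyme removes it. The number removed is the mass loss divided by 132, and anything left behind looks like backbone.

That is my main worry. GH62 can leave an ordinary single arabinose untouched if the xylose next door bears another arabinose or a glucuronic acid. Generous dosing overnight may not help, so I could report zero for a fragment carrying two. GH51 can remove such residues, which gives me a plan.

First, I will list the candidate arrangements for each mass, noting every side chain's linkage, any cap and the occupancy of both neighbouring xyloses. With GH62, I predict a loss of 132 Da per isolated, uncapped arabinose and none for crowded ones.

Second, I will try our enzymes on known isolated and adjacent substitutions. The evidence is narrow and qualitative, and labs disagree, so I cannot assume our GH62 behaves this way.

Third, I will split each fraction into untreated, GH62 and GH51 aliquots. A substrate with isolated arabinose will go alongside to expose any dead enzyme.

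Fourth, I will read the spectra together. Equal losses suggest isolated arabinose, while extra loss with GH51 suggests crowding. No loss with either could mean no arabinose or a capped one. I will then try a GH3 xylosidase known to remove xylose caps and repeat the digests, remembering that crowding might stop GH3 too.

Finally, I will check fully debranched products against linear standards by chromatography or electrophoresis, since mass cannot show linearity. Acidic fractions will need GH115 after GH51, because adjacent arabinose can block the glucuronidase as well. Positions and linkages will come from tandem mass spectrometry or NMR, as will any assignment of doubly substituted xylose, which this reasoning does not cover.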